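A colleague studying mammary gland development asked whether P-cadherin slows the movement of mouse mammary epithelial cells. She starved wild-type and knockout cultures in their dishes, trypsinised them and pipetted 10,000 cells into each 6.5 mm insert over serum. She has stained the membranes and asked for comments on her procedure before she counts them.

Similar counts would tell her little. Her wild-type cells began separated and far apart, so they lacked the junctions that might restrain them and could cross as readily as knockouts. She should repeat with about 40,000 cells, starving them on the insert for 12 hours with no serum, insulin or IGF1 on either side. Only then should she move it over 10% serum. Because starvation may not promote junctions in mammary cells, she should stain a spare control at transfer and confirm that P-cadherin lines the cell borders.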